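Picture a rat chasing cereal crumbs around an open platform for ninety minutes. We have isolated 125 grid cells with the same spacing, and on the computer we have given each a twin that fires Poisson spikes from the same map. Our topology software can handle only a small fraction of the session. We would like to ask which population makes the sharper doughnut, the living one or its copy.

Most of you would pull time points out of a hat. Do that, and expect the twins to win. Now keep the moments of strongest population firing instead, and expect the rat to win. You changed the answer without changing a spike!

Why? Our best guess is that real cells ride common rhythms and speak most clearly at the crests. The twins have no crests. Their loudest moments are accidents, so collecting those collects noise.

So you hold both contests, and both go in your main figure. Using only times when the rat is moving, take 15,000 random vectors and the top 15,000 from each population. Then enter a third contestant: twins whose rates are all multiplied by one wave. Build it from cosines at the recorded spectral peaks, around 4 and 8 hertz, summed, rectified, and scaled to average one. It should side with the rat.

Keep the later processing identical, and rerun about twenty times. The evidence is still narrow, so measure how large your reversal is. If the winner changes, that is what you report.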